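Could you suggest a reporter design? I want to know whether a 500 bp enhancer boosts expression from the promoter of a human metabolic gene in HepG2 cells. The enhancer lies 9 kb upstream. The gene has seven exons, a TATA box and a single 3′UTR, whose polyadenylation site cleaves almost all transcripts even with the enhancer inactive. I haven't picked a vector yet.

Before choosing one, I ask whether its ready-made parts would fix a bottleneck that the gene normally has, since relief of that bottleneck would then go unseen. With alternative 3′UTRs this can happen: an enhancer may improve cleavage at a weak proximal site, and the vector's strong SV40 site masks the benefit.

That requires a natural site with room to improve. Your gene has just one, already working about as fully as SV40, so the conventional assay suits it. Clone the native promoter, with and without the enhancer, into an ordinary SV40-terminated luciferase vector. Transfect equimolar amounts with a Renilla control, and compare the normalized activities.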